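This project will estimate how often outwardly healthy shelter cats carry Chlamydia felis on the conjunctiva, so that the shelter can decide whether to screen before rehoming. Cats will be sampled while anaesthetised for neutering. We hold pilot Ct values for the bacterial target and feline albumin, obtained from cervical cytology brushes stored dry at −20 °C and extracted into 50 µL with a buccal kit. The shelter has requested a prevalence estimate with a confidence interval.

A prevalence calculated straight from the pilot could count poorly sampled carriers as negative, and its confidence interval would not reveal that bias. Although a cervical brush is more abrasive, it recovers only about a fifth as much host DNA from healthy feline conjunctiva as a small flocked swab. Anaesthesia does not close the gap. We will therefore make the swab our default and validate it before the survey, because the supporting evidence spans few devices and workflows.

1. We will size the validation for 80% power using n ≈ 8 × (SD/difference)² + 2. A planning SD of 1.8 cycles for paired differences and a target difference of one cycle require 28 cats.
2. Extra cats will replace any that test positive or have ocular inflammation, which adds host DNA. Positive cats are excluded only from this validation.
3. Each cat will have one randomly chosen eye swabbed and the other brushed. Both heads will follow the pilot's storage and extraction, so that cell release counts towards performance.
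4. Albumin will be assayed in duplicate alongside a standard curve. To check for inhibition, we will confirm that diluting either extract type tenfold delays amplification by about 3.3 cycles.
5. The outcome will be each cat's mean brush Ct minus its mean swab Ct, called ΔCt. We will inspect normality and run a paired t-test, regardless of overlap between raw values.
6. We will convert mean ΔCt and its confidence limits to swab-to-brush ratios using (1 + E)^ΔCt, with efficiency E equal to 1 for perfect doubling.

The survey will then use the higher-yielding device throughout and report the proportion positive with a binomial interval, keeping pilot results separate. We will describe this as PCR-detectable prevalence. Host DNA is only a proxy for cell yield, and any claim of improved sensitivity must await a comparison in infected cats.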